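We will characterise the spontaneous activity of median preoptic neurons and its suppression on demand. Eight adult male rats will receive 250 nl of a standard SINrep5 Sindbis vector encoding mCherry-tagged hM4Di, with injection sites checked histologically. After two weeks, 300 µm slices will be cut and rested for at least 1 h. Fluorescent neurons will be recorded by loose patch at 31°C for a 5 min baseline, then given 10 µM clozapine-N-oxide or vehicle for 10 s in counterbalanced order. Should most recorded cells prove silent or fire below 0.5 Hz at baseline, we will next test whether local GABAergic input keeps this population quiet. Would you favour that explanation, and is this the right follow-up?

A mostly silent population could suggest tonic inhibition. The median preoptic nucleus has abundant GABAergic input, and blocking GABA-A receptors would ordinarily be a sensible next step.

The difficulty is the vector. Standard SINrep5 is a cytotoxic replicon that shuts down host protein synthesis, and recordings are normally made within roughly one to three days of infection. By two weeks, many infected neurons will have died, and any remaining fluorescent cells are likely to be unhealthy. Selecting by fluorescence picks out exactly those cells. Loose patch cannot readily distinguish an inhibited neuron from one unable to spike, and the vehicle control shares the damage. A near-zero baseline also leaves almost nothing for clozapine-N-oxide to suppress.

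I would favour vector toxicity and postpone the GABA experiment. Express hM4Di with an AAV, allow about three weeks, compare baseline firing with that in uninjected rats, and confirm that quiet cells spike in briefly raised potassium. GABAergic inhibition becomes worth testing only if healthy, excitable neurons are also quiet.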